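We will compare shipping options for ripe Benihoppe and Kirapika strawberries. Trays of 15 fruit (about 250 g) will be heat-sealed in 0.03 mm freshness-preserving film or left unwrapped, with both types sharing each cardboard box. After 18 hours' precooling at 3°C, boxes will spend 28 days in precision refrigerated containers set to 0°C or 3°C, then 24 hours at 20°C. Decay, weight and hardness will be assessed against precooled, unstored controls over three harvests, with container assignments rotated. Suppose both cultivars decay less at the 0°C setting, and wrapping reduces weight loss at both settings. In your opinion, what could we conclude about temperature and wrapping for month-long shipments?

A 0°C setting raises the question of freezing injury, but the sugars and acids in ripe strawberries lower their freezing point to roughly −0.8°C or below. Precision containers should hold precooled fruit above that, and strawberries are not chilling sensitive. Appreciable freezing would also promote leakage and decay during the day at 20°C, so it could not explain the advantage at 0°C.

The comparisons are well arranged. Rotating assignments over three harvests keeps temperature from being tied to one container, while wrapped and unwrapped trays in the same box share their handling and surroundings. The unstored controls establish starting quality, and the warm day tests whether the benefit survives unloading. Both outcomes also make physical sense, since colder storage slows fungal growth and senescence, and film maintains humid air around the fruit.

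We could conclude that, for these two cultivars over 28 days plus one day at 20°C, 0°C controls decay better than 3°C, and wrapping conserves weight at either temperature. On those measures, wrapped trays at 0°C are the preferred option for month-long shipment, with the recorded decay and hardness values showing how much of that fruit remains saleable.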